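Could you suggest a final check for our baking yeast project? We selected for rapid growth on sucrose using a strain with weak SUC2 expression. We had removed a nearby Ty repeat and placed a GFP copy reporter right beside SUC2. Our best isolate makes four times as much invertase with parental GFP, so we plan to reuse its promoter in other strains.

Count SUC2 copies first. Duplications can arise without Ty repeats, and sucrose selection favors them even when they stop short of GFP. Your isolate could have several genes with ordinary promoters.

Using DNA from sucrose-grown cells, run qPCR for SUC2 and a single-copy locus on another chromosome. Subtract reference Ct from SUC2 Ct, then subtract the parent's difference to get ΔΔCt. At near-perfect efficiency, relative dosage is 2^(−ΔΔCt). A value around four could explain your whole gain. Sequence the promoter too, and reuse it only if it raises expression in the parent.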